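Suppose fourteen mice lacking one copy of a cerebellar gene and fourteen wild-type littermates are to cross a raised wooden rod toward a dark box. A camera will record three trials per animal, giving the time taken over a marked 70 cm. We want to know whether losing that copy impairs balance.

Reading equal times as equal balance could clear an impaired line. Time is distance divided by speed, whatever the posture. In at least one mildly affected line, mice often crawl about as fast as others walk, so their times match. Crawling probably reflects poor coordination, although fear, motivation or build could matter.

It follows that posture needs its own score. On several diameters, classify each trial as walked, crawled or failed, and calculate walks divided by attempts per mouse. Findings vary between laboratories, so check whether your crawlers are slower or slip more. If only walking separates the genotypes, make it a main outcome.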